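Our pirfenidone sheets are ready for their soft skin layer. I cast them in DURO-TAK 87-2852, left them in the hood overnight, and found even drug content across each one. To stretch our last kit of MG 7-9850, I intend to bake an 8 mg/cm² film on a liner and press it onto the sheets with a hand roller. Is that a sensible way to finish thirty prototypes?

Bake the silicone on the sheets themselves, because a film pressed on after curing can stay behind when the patch comes off. First dry them at 80 °C for an hour and verify less than 1% solvent, as hood drying may leave enough to hinder curing. Spread freshly mixed, degassed 1:1 silicone on the cooled sheets at 15–20 mg/cm², even if that means fewer prototypes. Even 10 mg/cm² is borderline, so 8 invites separation. Give it 20 minutes at 80 °C, then stick down and peel an offcut. Any residue means rechecking dryness, thickness and cure.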